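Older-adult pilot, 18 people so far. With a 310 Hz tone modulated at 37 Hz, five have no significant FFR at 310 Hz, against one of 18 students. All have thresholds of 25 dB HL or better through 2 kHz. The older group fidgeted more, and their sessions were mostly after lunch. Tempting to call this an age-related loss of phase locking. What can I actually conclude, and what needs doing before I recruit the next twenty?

You can't conclude much yet. Five of 18 against one of 18 gives p of about 0.18 on a two-sided Fisher's exact test. An age effect is plausible, but fidgeting alone could hide normal responses by raising the noise floor.

Before recruiting, I would do the following:

1. Compare noise near 310 Hz and accepted sweep counts. High noise in the five suggests a recording problem, while low amplitude with normal noise suggests a weaker response.
2. Reanalyse everyone with equal sweep counts, using noise-corrected amplitude as a continuous outcome. Phase-locking values also fall with noise.
3. Check the sidebands at 273 and 347 Hz. Your tone contains both, and an occasional healthy listener has a detectable FFR only at a sideband. Rescore both groups, counting a response at any of the three frequencies at 0.05 divided by three. Also add a second carrier, since neural sources can cancel at one frequency.
4. Extend audiograms to 8 kHz and include thresholds as a covariate, because your screen allows substantial high-frequency loss.
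5. Match session times across groups, recline everyone with neck support, and record to a fixed number of accepted sweeps.
6. Retest the five and a few responders under those conditions.

If amplitudes remain lower at matched noise, you can report an age-associated reduction in FFR, although that alone doesn't establish poorer phase locking. Base your sample size on amplitude, since confirming these pass rates would take roughly 50 people per group.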